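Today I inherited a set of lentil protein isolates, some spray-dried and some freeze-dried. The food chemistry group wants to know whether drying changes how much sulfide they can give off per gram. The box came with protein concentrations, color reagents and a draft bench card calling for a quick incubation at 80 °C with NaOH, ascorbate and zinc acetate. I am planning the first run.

Proteins give up sulfide in hot alkali with no help from a reductant. I will therefore cross out the ascorbate, which would probably cost me much of the signal. Each tube gets 0.5 mg protein in a final mixture of 0.12 M SDS, roughly 40 mM zinc acetate and 0.2 M trisodium phosphate, a more consistent choice than NaOH. Only then will I heat it, capped and shaking, for a full 45 minutes at 95 °C. That timing suits albumin, so I will confirm that lentil protein levels off too before comparing the washed pellets by color.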